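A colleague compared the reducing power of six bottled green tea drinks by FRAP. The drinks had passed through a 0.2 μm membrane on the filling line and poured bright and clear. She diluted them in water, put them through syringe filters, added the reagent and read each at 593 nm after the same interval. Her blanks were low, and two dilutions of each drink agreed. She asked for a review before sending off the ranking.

Most people would filter first and develop the colour afterwards, just as she did. That order causes trouble when a sample is cloudy, because suspended matter can hold reducing compounds that never reach the reagent. For a drink containing powdered leaf, the right course would be to react the suspension and filter it immediately before reading.

These teas were membrane-filtered at filling and were still clear when opened. Her syringe filters had no suspended leaf to remove, so the order she used is appropriate and the work does not need repeating.

She should finish in the ordinary way. For each drink, she subtracts the blank, subtracts the calibration intercept, divides by the slope and multiplies by the dilution factor. Her reaction times were equal, and the agreement between dilutions supports the range she worked in. She can then rank the drinks, showing the replicate spread so that close values are not overinterpreted. The report should name the standard and the reaction time, and it can go out as a comparison of the drinks as sold.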